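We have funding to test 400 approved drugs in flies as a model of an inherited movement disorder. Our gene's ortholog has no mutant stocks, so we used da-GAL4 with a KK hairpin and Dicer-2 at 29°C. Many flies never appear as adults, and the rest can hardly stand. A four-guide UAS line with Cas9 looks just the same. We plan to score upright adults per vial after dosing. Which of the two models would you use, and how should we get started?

Make a germline null before you dose anything, and screen in that if it has the defect. Death and weakness have so many causes that your two models could match through separate artifacts. A drug that merely dampened GAL4 or RNAi would then look like a treatment.

1. Cross your guide line to nos-GAL4 with UAS-Cas9. A few dozen founders can yield several deletions. Sequence two independent alleles that remove essential coding sequence and shift the frame. Look for a surrounding gene that the cuts might disturb.

2. While those stocks grow, test the hairpin at 25°C, at 29°C, and at 29°C with Dicer-2, including hairpins against dispensable genes. Your present condition is the most likely to cause nonspecific sickness. Distrust a defect that appears only there or recurs across targets.

3. Raise trans-heterozygous nulls at 29°C. Turn the vials upside down before eclosion, since your missing adults may be buried in the food. Score posture, and check genotype counts against Mendelian ratios and control crosses. This result decides the project.

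4. If the nulls are affected, confirm with a rescue transgene and begin the drug screen in them.

5. If they are normal, repeat each treatment in null and wild-type backgrounds. Divide the ratio of upright knockdown adults to siblings in nulls by the same ratio in wild type. For a 95% interval on this odds ratio, add the reciprocals of the four counts, take the square root, multiply by 1.96, add and subtract that from the log odds ratio, and exponentiate. Protection in nulls fits genetic compensation. Sickness that persists without a functional gene is an artifact, and that model should be dropped. Clearing or condemning the hairpin tells you nothing about the guides.

Nobody knows how often such agreement misleads, so your gene may well be needed. In your progress report, say that the reagents impair the flies and that the requirement awaits confirmation.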